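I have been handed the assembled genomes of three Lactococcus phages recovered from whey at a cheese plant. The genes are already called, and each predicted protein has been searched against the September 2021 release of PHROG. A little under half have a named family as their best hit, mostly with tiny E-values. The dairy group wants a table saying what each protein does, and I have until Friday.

My first instinct is to paste in the names and spend my time on the unknowns. But an E-value only tells me that a protein resembles a family, whose name could still be wrong. This release calls phrog_800 a small terminase subunit, yet in Kuttervirus it lies far from the real terminase pair, among nucleotide metabolism genes, and matches deoxynucleoside kinase structures. It is probably a kinase.

So my named proteins need checking too. I will build HHblits profiles against UniRef30 and accept PHROG membership at probability ≥80% and E ≤1e-4. Then I will look for normally single roles that appear twice. Every profile goes against pdb70, where I want probability >80%, E <1e-3 and coverage beyond one small domain. I will also read each gene's neighbors.

Where structure and neighbors agree on another function, I will override the name, recording the old label, release and evidence. Unresolved conflicts become "uncertain", and odd position alone changes nothing. Finally, I will check that relatives share the arrangement and that every essential role remains filled.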